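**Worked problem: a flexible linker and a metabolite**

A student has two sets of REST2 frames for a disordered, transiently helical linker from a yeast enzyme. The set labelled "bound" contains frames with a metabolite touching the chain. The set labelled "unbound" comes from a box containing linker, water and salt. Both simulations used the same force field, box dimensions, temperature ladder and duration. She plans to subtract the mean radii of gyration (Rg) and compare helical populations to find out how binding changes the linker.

A hasty result can report compaction that never occurred if its "unbound" frames were picked from a simulation containing the ligand. Those frames can be expanded by something like 1 Å, possibly because the ligand captures compact conformations and leaves the others behind. Ordinary convergence checks may miss this.

Here, the unbound set comes from a box with no metabolite in it. Nothing could have captured its compact conformations, and its settings match those of the other run. It is already a proper apo reference, so the student's subtraction is correct and she can proceed as planned.

1. Use the unscaled replica from each simulation, discarding equilibration. Define the bound set by a distance of about 6 Å or less between any linker and metabolite heavy atoms. Keep all production frames in the reference set.

2. Calculate each mean Rg. Estimate its standard error by lengthening the time blocks until the error reaches a plateau.

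3. Report ΔRg = Rg(bound) − Rg(reference), with uncertainty √(SE_bound² + SE_reference²). A negative value clearly beyond the uncertainty indicates a more compact bound ensemble. A value within it indicates no detectable change in mean size. To obtain the net effect at the simulated concentration, substitute all frames of the metabolite run for the bound set.

4. Quantify helicity as Sα = Σ(1 − x⁸)/(1 − x¹²). The sum covers all six-residue windows, and x is a window's RMSD from ideal helical geometry divided by 0.8 Å. Draw the surface F = −RT ln P(Rg, Sα) for both sets.

5. Mark out the compact helical region, setting the helicity limit slightly above the main reference minimum and the size limit around the compact basin. Compare the fraction of each set in that region, with blocking errors, and repeat with nearby limits. This fraction can rise even when ΔRg is zero.

The results describe the effect of binding as predicted by the chosen force field.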